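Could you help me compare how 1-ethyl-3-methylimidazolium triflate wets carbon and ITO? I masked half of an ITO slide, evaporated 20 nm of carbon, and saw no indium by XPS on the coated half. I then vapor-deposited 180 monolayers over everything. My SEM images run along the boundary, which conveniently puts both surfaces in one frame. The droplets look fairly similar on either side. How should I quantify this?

Your coverage check came before 180 monolayers of a liquid that can open such carbon by about 100. Both sides may now expose ITO, especially at the boundary, where liquid can get underneath. Look between droplets at 20,000–100,000× for oxide grains and peeled carbon, and confirm suspect patches by AFM, expecting steps around 20 nm. Then dose separate coated and bare slides at 25, 50 and 100 monolayers. The damage threshold is only approximate, so inspect these too. Quantify wetting far from edges, at a shared dose where the carbon remains unbroken.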